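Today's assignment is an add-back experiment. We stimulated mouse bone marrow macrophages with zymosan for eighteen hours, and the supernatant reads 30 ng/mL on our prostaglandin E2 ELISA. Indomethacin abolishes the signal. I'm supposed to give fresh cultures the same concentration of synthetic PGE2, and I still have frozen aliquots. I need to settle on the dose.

That 30 could be notably high, probably because the antibody also sees other cyclooxygenase products. Indomethacin suppresses those too, so it can't establish specificity. I'll treat the ELISA as a relative readout and request liquid chromatography with tandem mass spectrometry, adding 2 ng PGE2-d4 per mL before extraction and confirming separation from PGD2. The calibrated PGE2/PGE2-d4 area ratio gives nanograms, which I'll divide by the original milliliters and multiply by 2.84 for my nanomolar dose. Since findings differ among labs, I'll check our kit by comparing paired aliquots.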